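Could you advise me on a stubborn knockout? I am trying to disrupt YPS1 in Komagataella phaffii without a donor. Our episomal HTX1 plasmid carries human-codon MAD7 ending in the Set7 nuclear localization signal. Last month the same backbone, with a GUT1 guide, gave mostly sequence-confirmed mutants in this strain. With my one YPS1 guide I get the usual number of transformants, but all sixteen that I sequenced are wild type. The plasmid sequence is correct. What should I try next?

Most people would try more guides, and that is the right move here.

Rebuilding the nuclease cassette makes sense when MAD7 has inherited the SV40 signal from a Cas9 design, or uses an untested codon optimization. Either can depress editing across targets. Your construct already carries Set7, and your GUT1 mutants show that this exact combination of gene and signal works in your strain. Leave it alone.

Design about six new guides early in the YPS1 coding region, each beside a suitable T-rich PAM, after checking the target sequence in your strain. MAD7 guides vary widely, and at difficult genes only one of several may work. Transform them separately, with the GUT1 plasmid alongside as a positive control, and sequence random colonies from each.

Use the best guide's edited fraction p to size any further screen. The chance of at least one mutant among n colonies is 1 − (1 − p)^n. If all the guides fail while the control works, consider Cas9, provided your licensing and target sites allow it.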